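**Correcting interaction screens for expression**

A flat ratio of target protein to co-transfected GFP seems to say that an added transfer RNA did nothing. Yet a scarce threonine transfer RNA can raise both proteins in human cells, possibly by reading more codons than expected, and the gains cancel. Any ratio can mislead when its denominator behaves differently than the analyst supposes.

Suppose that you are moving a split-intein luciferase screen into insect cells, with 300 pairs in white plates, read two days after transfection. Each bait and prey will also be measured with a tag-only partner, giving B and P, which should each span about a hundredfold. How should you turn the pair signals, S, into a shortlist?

Comparing such unequal pairs requires an expression correction, which brings its own assumption. S corresponds to the target protein and the obvious divisor, B × P, to GFP. Here the doubt is whether background keeps pace with that divisor. In this type of assay it can lag well behind, so division demotes abundant interactors and promotes scarce non-interactors. Suspect this in insect cells until you have measured it. Whereas GFP can be replaced with a steadier reference, B × P should be kept and calibrated.

1. Include about 80 presumed non-interacting pairs in the same experiment, covering the candidates' range of B × P.
2. Fit log S = α + β·log(B × P) to these alone. A slope well below one confirms that division overcorrects.
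3. Check that negatives withheld from the fit scatter evenly around the line.
4. Rank candidates by log S − α − β·log(B × P), and shortlist those above the negatives' 95th percentile.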